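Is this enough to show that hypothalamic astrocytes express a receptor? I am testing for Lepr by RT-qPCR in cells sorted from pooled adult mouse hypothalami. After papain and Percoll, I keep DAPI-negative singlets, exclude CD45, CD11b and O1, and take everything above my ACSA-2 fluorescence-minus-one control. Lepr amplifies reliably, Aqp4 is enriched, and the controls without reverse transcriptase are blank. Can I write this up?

You need a narrower sort first. Aqp4 enrichment shows that astrocytes are present, but it cannot tell you which events supplied Lepr.

In adult brain preparations, the ACSA-2-intermediate part of your gate contributes both neuronal and endothelial RNA, and either source could supply this receptor. People often discount neurons because so few survive digestion. However, fragments without nuclei can pass a DAPI gate, and your exclusion antibodies do not target them.

Keep those exclusions and divide the positive events into high and intermediate populations. Look at both on forward versus side scatter, where their different distributions help locate the dividing line. Then compare high-only, high-plus-intermediate and unsorted samples for Lepr, Aqp4, Snap25, Syt1, Pecam1 and Tie1. Narrow the high gate until the last four are very low.

If Lepr persists, astrocyte expression becomes much more credible. If it falls with the contaminants, suspect carryover, though you may also have discarded dim astrocytes. The gating evidence is limited and comes from whole brain, so confirm your hypothalamic result by in situ hybridization.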